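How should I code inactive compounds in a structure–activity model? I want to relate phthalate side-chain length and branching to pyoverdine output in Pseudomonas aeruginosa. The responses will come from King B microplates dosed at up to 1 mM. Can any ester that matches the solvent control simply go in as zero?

Entering plate negatives as zeros is customary, but it could build your model on missed effects. In at least one P. aeruginosa strain, some plasticizers with no effect in King B wells lower pyoverdine by around 20–80% at 1 mM in M9 succinate flasks.

Regrow your negatives at 1 mM in that medium, shaking 5 mL per 50 mL Erlenmeyer. Compare supernatant A405 over culture A580 with solvent controls, using cell-free compound blanks. Run the plate positives too, so that all responses share the same conditions, and fit your side-chain model to the flask values.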